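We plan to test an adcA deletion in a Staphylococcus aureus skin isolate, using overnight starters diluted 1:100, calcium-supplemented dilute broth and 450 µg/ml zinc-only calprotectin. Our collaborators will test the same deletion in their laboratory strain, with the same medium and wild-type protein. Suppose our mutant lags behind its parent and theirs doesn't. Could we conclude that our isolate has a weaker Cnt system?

Your comparison changes the selectivity of the treatment along with the strain. Substances that one treatment removes and the other leaves can affect a compensating pathway, so a property of the medium may masquerade as an inherited weakness.

In your collaborators' wells, calprotectin will sequester manganese and ferrous iron along with zinc. In yours, those two stay free, and probably make Cnt's broad-spectrum metallophore less effective at supplying zinc. Whatever the mechanism, the split you describe can arise within a single strain given these two proteins. You might spend months seeking a fault in a perfectly ordinary cnt locus.

So that conclusion wouldn't follow, because the zinc-only variant can create an adcA defect that native protein doesn't. Test both parent and mutant pairs side by side with one batch of wild-type calprotectin, covering no inhibition through strong inhibition of each parent. Normalise every strain to its own protein-free growth, and compare defects dose by dose. Only if the difference between backgrounds persists with wild-type protein should you begin investigating Cnt.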